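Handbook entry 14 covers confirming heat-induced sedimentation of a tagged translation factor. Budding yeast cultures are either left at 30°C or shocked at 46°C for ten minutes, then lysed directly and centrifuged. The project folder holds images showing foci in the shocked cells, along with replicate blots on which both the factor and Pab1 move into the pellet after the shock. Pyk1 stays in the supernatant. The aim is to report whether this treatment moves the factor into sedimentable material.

Native pellets retain only associations that survive lysis. After mild stress, a protein can form foci yet wash out while Pab1 pellets, which calls for formaldehyde fixation before lysis. Here the heat is severe and the factor is retained, so proceed normally.

1. Use the existing native blots, because the association has already survived extraction.
2. Divide pellet signal by supernatant signal, so that abundance changes do not mimic redistribution.
3. Compare with the 30°C ratio, since some protein sediments without stress.
4. Report stable enrichment at 46°C, as imaging and fractionation agree.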